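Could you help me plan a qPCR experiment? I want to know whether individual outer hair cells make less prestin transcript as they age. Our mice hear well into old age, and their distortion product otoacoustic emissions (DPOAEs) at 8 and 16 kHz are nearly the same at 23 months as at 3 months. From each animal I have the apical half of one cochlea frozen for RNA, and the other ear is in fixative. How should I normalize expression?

The usual approach is to take steady emissions as evidence of steady cell numbers and normalize to housekeeping genes. However, old mice can keep nearly youthful emissions with roughly half to three quarters of the outer hair cells gone at the matching place. Loss can begin apically, exactly where your RNA comes from, so missing cells could masquerade as reduced expression.

Count before interpreting the qPCR.

1. Stain whole mounts of the fixed ears with phalloidin and an antibody to myosin VI.
2. Count outer hair cells separately from inner ones in 100 micrometer fields spanning the region you froze, recording distances from the apex. Add fields where loss is patchy.
3. Divide old density by mean young density for that region in the same strain.
4. Divide your old-to-young expression ratio by this surviving fraction.

If transcript and cell number fall in proportion, you have no evidence of downregulation. The correction is approximate, since ears can differ and reference genes reflect the whole tissue. Confirm any per-cell change by quantitative in situ hybridization.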